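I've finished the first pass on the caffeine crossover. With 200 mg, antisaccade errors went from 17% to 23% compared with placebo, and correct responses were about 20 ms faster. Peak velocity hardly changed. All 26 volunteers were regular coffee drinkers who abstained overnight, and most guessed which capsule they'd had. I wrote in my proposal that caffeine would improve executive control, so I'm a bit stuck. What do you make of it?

My best bet is a shift in the balance between speed and accuracy. If caffeine speeds saccade initiation, the reflexive glance can escape more often even when executive control is unchanged. Flat peak velocity fits an effect on when the movement starts. Your prediction wasn't supported, but you haven't yet shown that control got worse.

First put paired confidence intervals on both changes. Then plot error rate against latency from target onset for each condition, using all first saccades in about five shared bins. If caffeine just moves trials toward the fast end of the same curve, speed is a sufficient explanation. More errors at matched short latencies would suggest weaker inhibition or a stronger pull from the target, while extra errors after both curves level off suggest lapses in applying the rule. The timing of reflexive errors varies between tasks, so check where your own curves flatten. Back this up with a mixed logistic model including drug, session and participant, with and without latency. Count anticipations under about 80 ms separately, since those guesses could inflate errors, and check treatment order, since people improve with practice.

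The design leaves two questions open. Regular drinkers may be in early withdrawal after a night without coffee, so some of the speeding could be relief of sluggishness on placebo. They also knew what they'd taken, which may have encouraged hurrying. See whether the effect grows with habitual intake or any withdrawal ratings you collected. Report the guesses, although you probably have too few wrong ones to isolate expectancy.

If you run it again, add prosaccade blocks to measure general speeding, and compare speed and accuracy instructions to test the tradeoff directly. Keep 200 mg, test about 45 to 60 minutes after dosing, and recruit low consumers or require about a week of abstinence, with saliva checks.

Leave the hypothesis as you proposed it and label the new analyses exploratory. If the intervals hold up, you can write that caffeine produced faster but less accurate antisaccade performance in overnight abstinent coffee drinkers, which is a perfectly useful result.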